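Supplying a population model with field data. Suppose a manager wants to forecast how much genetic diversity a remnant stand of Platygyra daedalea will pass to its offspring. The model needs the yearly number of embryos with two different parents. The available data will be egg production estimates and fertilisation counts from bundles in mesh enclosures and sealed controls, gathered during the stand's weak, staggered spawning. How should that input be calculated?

The input requires parentage as well as counts. This coral can self-fertilise at low levels in mesh even when sealed controls contain no embryos, although the explanation remains uncertain. With fertilisation of a percent or two, subtracting controls could make a stand that exchanges no genes appear to interbreed, and the forecast would overstate offspring diversity.

Collect tissue from egg donors and neighbouring gravid colonies. Score each donor's eggs at three and six hours, separate early and late embryos at about four cells, and culture them for 36 hours or longer. Type larvae and adults at roughly 650 filtered SNPs. Assign sires with CERVUS (95% confidence) and COLONY, with selfing permitted and mothers among the candidates. Then calculate:

Outcrossed embryos = eggs released × proportion fertilised × outcrossed fraction of genotyped larvae.

Record how many larvae and mothers underlie the last term, which represents only sequenced survivors. Applying enclosure rates to freely drifting eggs is a further assumption and should be stated.

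Where genotypes are unavailable, run the model with outcrossing ranging from zero to total fertilisation, and present the top value only as a best case.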